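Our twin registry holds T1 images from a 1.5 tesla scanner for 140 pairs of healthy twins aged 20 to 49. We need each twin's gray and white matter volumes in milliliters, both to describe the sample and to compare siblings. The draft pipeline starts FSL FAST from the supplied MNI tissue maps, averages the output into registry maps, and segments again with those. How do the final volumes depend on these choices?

A T1 voxel's intensity reflects its tissue mixture plus noise. FAST estimates that mixture iteratively, so its starting point can affect its answer. MNI initialization appears to push it toward excess white matter and too little gray.

Represent each resulting map as truth + b + e, with shared bias b and individual error e. The average is mean(truth) + b + mean(e). Adding twins shrinks the last term but leaves b, however smooth the average looks. The first pass must therefore omit the MNI priors, which leads to this procedure.

1. Since anatomy changes with age, divide the twins into decades.
2. Segment each bias-corrected, extracted brain in native space without priors. Keep the partial volume maps and inspect them for recurring mistakes, which would also survive averaging.
3. Create a common space for each decade. Scale scans to the same gray matter intensity, align them rigidly to MNI to preserve size, and average. Repeat nonlinear registration and averaging, coarse to fine, until the root mean square difference between successive templates plateaus.
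4. Carry the partial volume maps through each twin's final transform and average each tissue separately.
5. Register these priors to each twin and resegment, using `-A` for the maps, `-a` for the transform and `-P` to retain them in the final classification. With initialization alone, age matching may add little.

Check held-out scans against manual labels with Dice = 2|A∩B|/(|A|+|B|), where A and B are the automatic and manual masks. Score gray and white matter separately, include prior-free and MNI-seeded baselines, and examine signed volume differences. Expect improvement over prior-free segmentation in gray matter, though not necessarily white. The evidence is limited and mostly concerns younger adults, so measure the gain on your scanner. Without manual labels, you can establish only sensitivity to the priors.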